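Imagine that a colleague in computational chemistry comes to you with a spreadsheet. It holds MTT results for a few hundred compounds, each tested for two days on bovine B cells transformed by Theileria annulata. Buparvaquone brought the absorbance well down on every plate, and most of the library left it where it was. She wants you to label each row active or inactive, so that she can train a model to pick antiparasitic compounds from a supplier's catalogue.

Her model will learn whatever your labels mean, so ask what an unchanged MTT reading tells you. It says that the B cells are doing well. With buparvaquone, parasite and host decline together. But another compound can remove about as much parasite and leave the host dividing normally for days. Perhaps the remaining parasite nuclei are enough to drive growth, though that is unproven. Label from this spreadsheet and you would teach the model to reject such compounds, while rewarding ordinary cell poisons.

So for now, the unchanged rows read "no effect on host growth; antiparasitic activity not determined." To get real labels, you have to look at the parasite, and above all you must not let MTT choose what you look at.

First, treat the cells with each compound, starting at 10 micromolar for 48 hours. Include vehicle, and buparvaquone at 50 nanograms per millilitre.

Second, stain with DAPI and a parasite nuclear marker such as H3K18me1. Add a schizont surface marker if you can.

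Third, count host cells, and count parasite nuclei in at least fifty cells per condition, in three experiments. Don't settle for the percentage infected, because a cell with a shrunken schizont is still infected.

Fourth, divide treated nuclei per cell by vehicle nuclei per cell, and subtract the answer from one. Plot that reduction against host count relative to vehicle.

Fifth, call hits on the reduction alone, with a cutoff such as three standard deviations from vehicle.

Sixth, sort those hits. Normal host numbers mean a host-sparing hit, and low numbers call for a toxicity test on uninfected cells.

Finally, confirm at lower doses and in another infected line, using DAPI or the surface stain to see that the parasite itself has diminished.

How many labels will change? We can't predict that, because the evidence for host-sparing activity is narrow and comes only from culture. Your plot will tell you for this library.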